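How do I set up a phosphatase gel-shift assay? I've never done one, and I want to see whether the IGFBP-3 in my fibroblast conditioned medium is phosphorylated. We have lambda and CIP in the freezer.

Use lambda, and compare treated and mock-treated medium on an IGFBP-3 Western. Collect serum-free medium for 24 to 48 hours, since serum contains IGFBP-3. Clear it, add EDTA-free protease inhibitors, and concentrate 10 to 20 times on a 10 kDa filter, exchanging into Tris or HEPES saline because phosphate inhibits the enzyme.

Set up these 30 to 50 µl reactions in lambda buffer with 1 mM manganese chloride:

- The mock gets sample without enzyme.
- The test gets sample and 200 to 400 units of lambda.
- The inhibited control gets sample, lambda, 10 mM vanadate and 50 mM EDTA.
- The positive control gets lambda and 2 µg casein, to compare with untreated casein by Coomassie.

Incubate for 30 to 60 minutes at 30 °C, heat in sample buffer and run side by side on a 12% gel. A downward shift that the inhibitors prevent indicates phosphorylation.

IGFBP-3 normally runs as a glycosylated doublet around 40 to 45 kDa, which can hide a small shift even when the casein control works. PNGase F collapses it to about 30 kDa, so also compare PNGase F alone against both enzymes. Denature all aliquots alike, counter the SDS with excess NP-40, and deglycosylate before adding lambda, since glycans or folding may also shield the phosphates.

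No shift even then is inconclusive, so try a Phos-tag gel of the deglycosylated material next, cleaning up the samples to remove EDTA first. CIP is a reasonable backup, at about 10 units for an hour at 37 °C in its own buffer.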